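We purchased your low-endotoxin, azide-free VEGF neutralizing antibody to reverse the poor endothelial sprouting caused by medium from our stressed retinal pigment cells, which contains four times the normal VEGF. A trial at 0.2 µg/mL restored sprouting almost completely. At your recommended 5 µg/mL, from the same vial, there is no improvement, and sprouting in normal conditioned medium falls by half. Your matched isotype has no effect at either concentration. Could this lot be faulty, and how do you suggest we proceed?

A faulty lot is unlikely. Rescue at 0.2 µg/mL, with an inactive isotype control, indicates that the antibody is working, and our recommended 5 µg/mL is most likely too high for your purpose. Sprouting needs VEGF within a fairly narrow range. The low dose probably brings your fourfold excess back towards normal, while the high dose also removes the VEGF the cells need. That would explain why sprouting falls in normal medium too.

We suggest testing 0, 0.025, 0.05, 0.1, 0.2, 0.4, 0.8, 1.6 and 5 µg/mL in both media, with the isotype at the highest dose. Preincubate antibody and medium for an hour at 37°C. You should see a peak in stressed medium and a decline in normal medium. Judge rescue against normal medium with isotype, since matching an antibody-suppressed control does not show recovery. Choose the lowest dose that gives nearly full rescue without reducing sprouting in normal medium, and recheck it for each batch, since VEGF output varies.

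To confirm the explanation, add recombinant VEGF to normal medium to match the stressed level, which should impair sprouting and be reversed by the low dose. Measure VEGF before adding antibody, as it can interfere with ELISAs.

If the window proves too narrow, partial VEGF knockdown in the pigment cells is an alternative. Should 0.2 µg/mL stop working in the same medium batch, please send us the lot number and titration data so we can investigate.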